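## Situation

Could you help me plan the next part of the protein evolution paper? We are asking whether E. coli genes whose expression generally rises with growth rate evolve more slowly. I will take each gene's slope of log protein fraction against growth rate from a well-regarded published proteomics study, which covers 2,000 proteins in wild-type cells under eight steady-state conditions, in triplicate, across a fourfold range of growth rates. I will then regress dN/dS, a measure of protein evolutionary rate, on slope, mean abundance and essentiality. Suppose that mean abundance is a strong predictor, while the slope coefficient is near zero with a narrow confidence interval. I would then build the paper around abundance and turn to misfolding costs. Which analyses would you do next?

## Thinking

A narrow interval around zero appears to settle the question, provided that each slope measures how a gene generally responds to growth rate. What has actually been measured is its trend across eight particular conditions.

Ordinary measurement noise is an unlikely explanation for the null, given triplicates and a fourfold growth range, except among scarce proteins. Severe collinearity with abundance would have widened the interval. Using protein fractions makes expression relative, but a shared scaling factor shifts all log slopes equally and leaves their regression coefficient unchanged.

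The choice of conditions is harder to dismiss. Growth rate is changed through nutrients or stresses, each with its own regulation. In E. coli, many catabolic proteins have been found, in a limited set of experiments, to rise when carbon limits growth but fall when nitrogen or translation does. The same gene can therefore have opposite slopes in different panels, and induction in one slow condition can dominate a fit through eight points. Triplicates reproduce those effects faithfully. If much of the variation among slopes is specific to the panel, the coefficient shrinks toward zero, while 2,000 genes keep its interval tight.

Ribosomal proteins probably have transferable slopes, but they are also abundant and often essential. The regression depends on the slope variation left after those properties are removed, which may be the least transferable part. Abundance will very likely remain the stronger predictor, but there is a real risk that the null says little about general growth dependence.

The next analysis should therefore recalculate slopes from independent proteomics data in which growth was varied by different means, and correlate the two sets after adjusting both for abundance and essentiality. The dN/dS regression should then be refitted on their shared component, with uncertainty in that component carried into the interval.

If the slopes agree and the coefficient stays near zero, the paper can be built around abundance, with misfolding as a hypothesis to test. If an effect emerges, growth dependence stays in. If they disagree, the claim must be limited to these eight conditions. The misfolding work should wait for that comparison.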